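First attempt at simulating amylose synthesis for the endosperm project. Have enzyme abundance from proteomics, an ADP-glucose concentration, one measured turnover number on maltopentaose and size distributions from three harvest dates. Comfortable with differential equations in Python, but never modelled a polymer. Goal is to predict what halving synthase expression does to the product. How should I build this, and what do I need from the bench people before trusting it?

Use one differential equation per chain length: dC(n)/dt = k(n−1)C(n−1) − k(n)C(n), where C is chain concentration and k is the elongation rate per chain.

1. Make k depend on active enzyme, ADP-glucose saturation and chain length, with all chains competing for enzyme. Maltopentaose anchors just one point, since longer chains inside granules may behave very differently. Even in solution, granule-bound synthase can become abruptly faster, and apparently processive, around eight glucose units.
2. Add primer supply, granule growth and a rate at which chains become inaccessible.
3. Solve with solve_ivp using BDF and a sparse Jacobian, extending beyond your longest observed chains. Check glucose conservation.
4. Fit two harvests and predict the third. Size exclusion signals are usually mass weighted, so convert accordingly.
5. Halve the enzyme across all parameter sets that fit. Repeat with a processive version, where enzyme can stay bound between additions above a threshold length, since this can decide whether you get shorter chains or fewer. Gillespie simulation is convenient here.

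Ask the bench for rates across acceptor lengths and ADP-glucose concentrations, activity in isolated granules, and product time courses with excess primer, using maltotriose and, separately, maltooctaose or longer. Your enzyme's threshold may differ, so compare both with the equation above using measured rates. An unexplained early tail of long products suggests processivity. You also need amylose mass per grain at each harvest, replicate errors, and confirmation that the distributions came from debranched samples.

Before trusting it, test against a waxy dosage series or knockdown with measured protein, because half the expression need not give half the enzyme.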